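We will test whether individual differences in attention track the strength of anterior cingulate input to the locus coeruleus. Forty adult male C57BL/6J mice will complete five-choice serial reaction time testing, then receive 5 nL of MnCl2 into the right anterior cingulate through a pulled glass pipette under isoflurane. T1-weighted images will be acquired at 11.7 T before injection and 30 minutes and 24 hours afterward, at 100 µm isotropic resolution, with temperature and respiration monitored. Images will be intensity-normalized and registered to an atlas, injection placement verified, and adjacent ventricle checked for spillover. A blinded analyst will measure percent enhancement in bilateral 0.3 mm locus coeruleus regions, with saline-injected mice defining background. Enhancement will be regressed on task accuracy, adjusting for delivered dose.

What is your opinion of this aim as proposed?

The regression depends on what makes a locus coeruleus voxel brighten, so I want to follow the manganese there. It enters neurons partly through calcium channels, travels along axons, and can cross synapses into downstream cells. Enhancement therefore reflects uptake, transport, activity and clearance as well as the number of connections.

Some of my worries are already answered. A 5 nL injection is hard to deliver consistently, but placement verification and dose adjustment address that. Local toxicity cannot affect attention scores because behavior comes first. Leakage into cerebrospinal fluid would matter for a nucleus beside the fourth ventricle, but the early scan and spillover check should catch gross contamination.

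Uptake and transport belong in a functional measure of input, but clearance does not, so how much will it matter at 24 hours? Manganese moves several millimeters an hour, so even the pons receives it early. Reasoning cannot say how long it stays. What is known comes from limited experimental data on nanoliter cingulate injections: the locus coeruleus enhances by about 6 hours, then declines by 24 as the source runs out. Your readout would probably understate input and mix it with washout.

None of the controls would reveal this. Saline mice have no manganese to lose, placement and dose describe only delivery, and the spillover check looks for misplaced signal. With scans at 30 minutes and 24 hours, a strong signal that has faded looks just like weak input.

Add a scan at 6 hours and use that enhancement in the regression, keeping the 24-hour scan to confirm the decline in your own mice.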